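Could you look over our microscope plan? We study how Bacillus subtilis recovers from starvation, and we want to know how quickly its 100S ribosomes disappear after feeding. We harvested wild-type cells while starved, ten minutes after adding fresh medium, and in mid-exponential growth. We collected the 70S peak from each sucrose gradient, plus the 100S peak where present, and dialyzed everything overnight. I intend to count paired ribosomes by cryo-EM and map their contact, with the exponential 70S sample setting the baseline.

Most people would start by subtracting the pairs in the exponential 70S sample as chance neighbors. Here that could subtract many real dimers. B. subtilis has long-form hibernation promoting factor (HPF), which is itself a dimer. A ribosome carrying it sediments at 70S with one binding domain spare, and can probably capture a vacant ribosome after you collect the peak. Pairs formed in the tube would then look like slow recovery.

1. Change the baseline first. Prepare 70S ribosomes identically from a strain lacking HPF or its C-terminal dimerization domain.
2. Screen every dialyzed wild-type fraction for both monomers and dimers.
3. Count dimers (D) and monomers (M) by hand in a subset of each dataset. The share of ribosomes in dimers is 2D/(2D+M). This describes the grid, so do not turn it into a cellular recovery rate.
4. Compare automated picks with your annotations. A dimer has little mass at its center, so picks drift and classification may leave monomers behind. If so, pick manually.
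5. Accept pairs that share a reproducible 30S–30S contact, allowing for rotation about it.
6. Classify dimers from all wild-type fractions together with their source labels, and pool them if the sources mix across classes.
7. Refine with a soft mask on one ribosome or subunit, since movement between partners blurs the whole dimer.

The mechanism is inferred, and the evidence is limited to one other species and one protocol. Check your own material by running the dialyzed 70S sample on a second gradient and immunoblotting for HPF. A new 100S peak would show that dimers exist before freezing. For the time course itself, gradient profiles of fresh lysates involve less handling and are a better starting point than grid counts.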